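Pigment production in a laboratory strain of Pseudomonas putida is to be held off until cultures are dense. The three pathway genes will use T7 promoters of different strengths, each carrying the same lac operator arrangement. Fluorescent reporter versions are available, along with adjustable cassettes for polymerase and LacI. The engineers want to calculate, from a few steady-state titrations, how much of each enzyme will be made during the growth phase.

The usual approach fits a repression curve with one shared baseline. Its flaw is that it assigns every promoter the same fully repressed output, underestimating expression from strong cores or abundant polymerase.

To build a better expression, define drive as x = T/K_A, polymerase level divided by the core's activation constant. A promoter can be empty, polymerase-bound or repressor-bound, with weights 1, x^m and (R/K_R)^n, where R is repressor level. Its active fraction is the polymerase-bound weight divided by their sum.

That fraction vanishes as R grows, leaving only background β. Real repressed T7 promoters level off higher, by an amount proportional to x. This observation, which does not follow from the binding argument, supplies one more term:

G = β + αx^m / [1 + x^m + (R/K_R)^n] + δx

At saturating repressor, output G therefore becomes β + δx. Keep δx linear and outside the fraction, so that it grows even after activation saturates. Maximum α, β and m are shared for one polymerase, and only K_A changes with the core. K_R, n and δ describe the repressor and operator arrangement and need refitting if that arrangement or the polymerase type changes.

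Each limit suggests a measurement.

1. Calibrate T and R with a reporter expressed from their cassettes.
2. Omit polymerase to detect host transcription from each construct. Redesign offenders or add that activity to β.
3. Omit LacI and titrate polymerase on a reference core, fitting α, β, K_A and a free m.
4. Hold drive fairly high and titrate LacI, checking that its level keeps rising after output flattens. Fit K_R and n from the transition, and calculate δ = (floor − β)/x.
5. Find the other cores' K_A values from unrepressed output at subsaturating polymerase.
6. Test a very different core and another polymerase level under full repression, comparing predictions on a log scale.

The relationship comes from E. coli, so the last step is essential in P. putida. Rely on it only if floor minus β against x forms one line through the origin.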